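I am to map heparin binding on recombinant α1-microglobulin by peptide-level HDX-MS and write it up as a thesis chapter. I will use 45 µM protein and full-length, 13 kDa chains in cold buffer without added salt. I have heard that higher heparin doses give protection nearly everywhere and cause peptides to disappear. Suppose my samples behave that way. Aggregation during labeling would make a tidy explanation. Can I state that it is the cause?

No, that would claim more than the pattern tells me. I can say plainly that, in low salt, this protein shows widespread protection at two molecules per chain and loses coverage mainly in strongly protected regions. At five per chain, protection is localized and coverage is better.

Each chain probably carries several proteins, but aggregation is only one candidate for the damage. Electrostatic contacts might spread over more of the surface as heparin rises, or heparin in the acid quench might hamper digestion or detection.

Labs are not unanimous in their results, so my chapter needs its own replicated comparison of 5:1, 2:1, 1:1 and protein alone at 30 seconds. My 5:1 dose is 45 × 13 / (1000 × 5), about 0.12 mg/mL. I will also add matching heparin to a control only at quenching. Damage there would demonstrate interference after labeling, whereas a clean control would not separate aggregation from broader contacts.

I will start mapping at 5:1, report whatever dose dependence I find, and name aggregation as one possible explanation.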